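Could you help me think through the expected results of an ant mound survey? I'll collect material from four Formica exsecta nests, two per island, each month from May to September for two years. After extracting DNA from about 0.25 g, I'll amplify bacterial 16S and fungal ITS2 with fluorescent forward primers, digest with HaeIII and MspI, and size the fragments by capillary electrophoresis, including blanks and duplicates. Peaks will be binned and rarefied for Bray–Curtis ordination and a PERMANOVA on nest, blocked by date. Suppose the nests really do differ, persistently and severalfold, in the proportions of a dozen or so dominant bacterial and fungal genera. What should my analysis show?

Terminal fragment profiles mainly record the abundant members of a community, and those are where your supposed differences lie. A severalfold change in a dominant genus should substantially change the relative area of its peak, and Bray–Curtis responds strongly to such changes.

The method does miss rare taxa and can merge unrelated ones into one peak. To hide your effect, though, most of the dozen genera would have to share peaks with others whose changes happened to cancel theirs, and do so with both enzymes. That is very unlikely. An occasional merger will blur a little of the contrast, while missing rare taxa will hardly affect distances driven by dominant peaks.

You will have ten sampling dates per nest, giving forty samples once technical duplicates are combined. Restricting permutations within dates compares nests at the same point in the season, so shared seasonal changes should not obscure a persistent difference. The inference concerns these four nests, since two per island gives little basis for a general island effect.

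You should therefore see samples grouping by nest in both the bacterial and fungal ordinations, with duplicates close together and some spread among months and years. PERMANOVA should give a clearly significant nest effect that explains a substantial share of the variation, correctly reflecting the persistent differences in dominant community members.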